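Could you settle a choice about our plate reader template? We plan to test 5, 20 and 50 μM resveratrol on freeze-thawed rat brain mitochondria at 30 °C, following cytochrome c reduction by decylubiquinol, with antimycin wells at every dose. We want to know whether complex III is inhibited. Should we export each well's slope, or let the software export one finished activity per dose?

Export the slopes. Your finished activity is a difference, measured in the presence of something that can itself exchange electrons. Subtraction works only if the background runs equally fast with the enzyme working or blocked, and a side reaction that shares the enzyme's substrates may not oblige.

Here resveratrol can speed up the antimycin wells, probably by nonspecific electron transfer, while the total holds steady. The software would return a lower activity, and you would report inhibition that you hadn't demonstrated, despite your matched blanks.

For each preparation and dose, keep the initial total rate, the antimycin rate and their difference. Plot all three in the same absolute units, with confidence intervals on the changes from vehicle. A falling total over a stable background supports inhibition. If only the background moves, suspect interference, and check oxygen consumption before saying anything about catalysis.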